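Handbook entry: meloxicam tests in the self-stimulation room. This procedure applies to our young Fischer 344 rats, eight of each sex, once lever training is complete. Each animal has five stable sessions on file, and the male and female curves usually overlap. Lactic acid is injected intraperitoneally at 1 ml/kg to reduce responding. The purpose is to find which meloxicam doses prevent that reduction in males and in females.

1. Pilot ascending acid concentrations within each sex, choosing similar, partial drops in maximal rate. Expect about 1.8% for females and 5.4% for males. A shared low concentration can make meloxicam seem male-specific.
2. Avoid 5.4% in females, because one injection may nearly eliminate responding and impair it for weeks.
3. Retest only at the original baseline, because same-day differences hide lasting depression.
4. Analyze each sex separately, because concentration now differs with sex.
5. Verify these concentrations locally, because evidence is sparse and other labs' findings are mixed.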